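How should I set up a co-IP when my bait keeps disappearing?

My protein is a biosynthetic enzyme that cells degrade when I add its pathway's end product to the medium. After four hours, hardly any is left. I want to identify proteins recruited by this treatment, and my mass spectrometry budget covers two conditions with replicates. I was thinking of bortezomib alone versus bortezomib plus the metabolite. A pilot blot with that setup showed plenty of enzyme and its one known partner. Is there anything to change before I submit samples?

Spend your two conditions on vehicle and a short metabolite treatment, both without bortezomib.

A proteasome inhibitor can increase recovery of the bait and one partner while decreasing recovery of another. Your pilot therefore cannot tell you what you would miss. Having the drug on both sides does not cancel the problem, because if it suppresses recruitment, the difference between your samples shrinks.

Your bait calls for extra care. An enzyme under product feedback might, when stabilized, make enough product to displace a partner. That explanation is unproven, and evidence for the binding effect itself is narrow, so I cannot tell you how common it is.

Here is how I would proceed.

1. Run a time course without bortezomib, for example at 0, 15, 30, 45 and 60 minutes. Blot the precipitates for the enzyme, the known partner and any candidates you can detect.
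2. Select an early time with clear binding and usable bait. Partners can stay bound while the bait declines, so accept some loss.
3. Scale up the number of dishes until you recover enough enzyme.
4. Treat with vehicle or metabolite in otherwise identical medium. Leave out supplements that you normally add just to speed degradation, as they might also change binding.
5. Lyse cold in mild detergent with ordinary protease inhibitors, then immunoprecipitate. Run control IgG on metabolite-treated lysate.
6. Check an aliquot to confirm that the known partner responds as expected.
7. For each hit, calculate (partner signal minus background) divided by precipitated bait signal, and compare that ratio between conditions.

When you follow up by blotting, cross the metabolite with bortezomib in four arms. Some partners do benefit from inhibition, and this shows which way yours respond. Anything missing from your pilot remains merely undetected under proteasome inhibition until it has had that comparison.

Keep the bortezomib for detecting ubiquitinated enzyme or testing whether its loss requires the proteasome.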